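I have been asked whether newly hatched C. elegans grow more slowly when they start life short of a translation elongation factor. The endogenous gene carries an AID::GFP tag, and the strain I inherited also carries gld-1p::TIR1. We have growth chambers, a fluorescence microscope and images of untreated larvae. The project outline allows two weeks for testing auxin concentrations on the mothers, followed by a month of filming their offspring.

Hatchling fluorescence reports the protein left at the end of embryogenesis, and auxin can remove it only where and when TIR1 is present. So I should settle the driver before spending two weeks on concentrations.

My gld-1p driver acts mainly in the distal germline. For a ribosomal target, it can leave hatchlings unchanged even at 1 mM, possibly because later synthesis replaces the loss. That evidence covers one protein, so I will check mine by building a homozygous line with sun-1p::TIR1, which also acts in early embryos.

I will give both lines 250 µM IAA for 24 hours from L4 at 25°C, keeping untreated controls of each. At hatching, I will divide background-subtracted GFP by body area and normalize to those controls. Only a line that responds deserves fine titration, and a drop of about a tenth is worth pursuing.

Then I will measure d(ln V)/dt, where V is body volume, from 2.5 to 6 hours after hatching without auxin. I will follow GFP too, since recovery could erase any later difference.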